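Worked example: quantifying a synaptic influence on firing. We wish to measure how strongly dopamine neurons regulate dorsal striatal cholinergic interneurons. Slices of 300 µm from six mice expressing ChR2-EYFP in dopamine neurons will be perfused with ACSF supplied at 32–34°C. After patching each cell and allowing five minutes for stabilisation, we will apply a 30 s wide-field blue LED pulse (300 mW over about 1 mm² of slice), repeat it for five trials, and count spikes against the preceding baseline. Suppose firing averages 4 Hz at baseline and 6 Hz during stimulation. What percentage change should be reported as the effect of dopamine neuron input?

The obvious calculation is (6 − 4)/4, a 50% increase. Attributing it to dopamine neurons assumes that the light does nothing by itself.

Here the irradiance is 300 mW/mm², whereas ChR2 needs only about 1–10 mW/mm², usually in millisecond pulses. Each 30 s exposure delivers 9 J onto roughly 0.3 mg of tissue. Absorbing just a few percent would deposit around 10 mW, enough, as a rough estimate, to warm the illuminated region by a few degrees despite perfusion. Cholinergic interneurons are temperature-sensitive pacemakers, so warming could account for a substantial part of the extra 2 Hz. The dark baseline does not share this heating, and five trials simply repeat it.

We should use brief pulses at a few mW/mm², apply identical light to slices lacking ChR2, and check that receptor antagonists block any response specific to ChR2.

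The 50% therefore describes only the change during illumination. No percentage can be assigned to dopamine neuron input from this protocol.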